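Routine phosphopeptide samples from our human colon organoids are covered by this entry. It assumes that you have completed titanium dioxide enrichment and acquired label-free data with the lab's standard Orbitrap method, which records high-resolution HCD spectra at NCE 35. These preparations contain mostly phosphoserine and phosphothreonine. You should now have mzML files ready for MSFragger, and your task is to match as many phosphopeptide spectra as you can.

1. Untick phosphate as a variable modification. This matters most, because our method dislodges most phosphates. Searching offsets alone yields roughly 15% more matches than using both settings, which is competitive only around NCE 25.
2. Select labile mode with offsets 0, 79.96633, 159.93266 and 239.89899 on S, T and Y. One total shift accounts for up to three departed phosphates, so multiply phosphorylated peptides need no exception.
3. Select delta mass localization and a −18.01056 fragment remainder, so fragments that shed phosphoric acid count. Enter no diagnostic or peptide remainder ions.
4. Retain neutral loss removal, because simple dehydration imitates the remainder.
5. Output shifts as variable modifications for the downstream tools, then apply Percolator and a 1% FDR filter to control false matches.
6. Run PTMProphet in lability mode, since an offset cannot resolve several sites. Drop its phosphoric acid neutral loss so that water losses do not distort placement.
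7. Look through some matches for backbone and remainder ions, and record confident sites separately, because spectrum counts do not measure localization quality.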